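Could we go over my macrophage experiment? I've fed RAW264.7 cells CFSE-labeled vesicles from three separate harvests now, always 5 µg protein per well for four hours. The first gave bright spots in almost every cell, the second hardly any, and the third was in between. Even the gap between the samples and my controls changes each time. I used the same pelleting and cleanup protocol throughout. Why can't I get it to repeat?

My best bet is that 5 µg of protein contains a different amount of vesicles each time. Pelleting brings down variable amounts of serum and cell protein, which both counts toward your dose and reacts with CFSE, so an identical protocol can deliver quite different material.

These are the causes I'd consider, in order:

1. Purity varies between harvests. Standardize producer cell density and collection time, aim for at least 90% viability, and collect serum-free if the cells tolerate it. Add size exclusion before labeling, then dose by particle count, starting around 10^9 to 10^10 per mL.
2. Labeling or dye removal varies. CFSE hydrolyzes in damp DMSO, while leftover dye stains cells directly, which is especially likely if your dye-only controls fluctuate. Use single-use aliquots in dry DMSO, label a fixed particle concentration in PBS at 20 to 40 µM, and remove free dye on a size exclusion column. Process a dye-only control alongside.
3. The macrophages vary. RAW264.7 uptake shifts with density, passage and activation, so use a narrow passage range, seed equal numbers the day before, and check for mycoplasma.

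The quickest test is to label leftovers from all three harvests together with fresh dye and run them on one plate, including untreated and dye-only wells. Measure particles per µg and the fluorescence of each dose first. If the original ranking returns, the harvests differ, and fewer particles per µg in the second would support my guess. If they now agree, the problem was labeling or the cells on the day. A bright dye-only well points to cleanup. Without leftovers, split one new harvest into three independent labelings.

If one of your controls is vesicles briefly treated with Triton before labeling, don't use it as your baseline. It can stay as bright as the sample even after size exclusion, possibly because vesicles survive or protein aggregates take up the dye. Check its eluate for remaining particles and fluorescence before interpreting that gap.

In future runs, include a frozen aliquot of one labeled reference batch, and fix your acquisition settings. Compare background-subtracted fluorescence per cell, ideally by flow cytometry. If the signal stays marginal, try a far-red NHS ester dye, which avoids much of the macrophages' green autofluorescence.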